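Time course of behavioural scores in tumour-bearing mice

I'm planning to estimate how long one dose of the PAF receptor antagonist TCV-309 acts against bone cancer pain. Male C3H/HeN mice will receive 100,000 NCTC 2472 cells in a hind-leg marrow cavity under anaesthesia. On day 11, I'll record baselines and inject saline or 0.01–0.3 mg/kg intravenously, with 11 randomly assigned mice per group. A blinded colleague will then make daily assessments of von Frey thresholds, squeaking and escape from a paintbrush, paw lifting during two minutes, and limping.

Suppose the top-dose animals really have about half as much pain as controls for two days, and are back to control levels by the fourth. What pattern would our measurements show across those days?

I'll follow the signal from the tumour-bearing bone, through the spinal cord, to a movement that someone scores. Less pain means that more force is needed for withdrawal, so von Frey thresholds should rise while the other scores fall.

Could the signal be lost at the movement step? Sedation or weakness would reduce withdrawal, escape and lifting without relieving pain. To halve those responses for two days, though, the impairment would need to be substantial, and I wouldn't expect that from PAF receptor blockade at 0.3 mg/kg. Weakness also wouldn't readily reduce squeaking or restore normal use of a limping leg.

At the scoring step, some proportionality is lost, because filaments and rating scales are stepped. Half the pain needn't give exactly half the score or twice the threshold, but the direction and timing should survive.

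I'd therefore expect similar baselines on day 11. On days 12 and 13, top-dose mice should have higher thresholds, less squeaking and escape, less paw lifting and less limping than saline mice. The gap should narrow around day 14 and close by day 15, with treated mice rejoining controls that may have worsened as their tumours grew. Daily testing would show relief lasting at least two days and gone by the fourth.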